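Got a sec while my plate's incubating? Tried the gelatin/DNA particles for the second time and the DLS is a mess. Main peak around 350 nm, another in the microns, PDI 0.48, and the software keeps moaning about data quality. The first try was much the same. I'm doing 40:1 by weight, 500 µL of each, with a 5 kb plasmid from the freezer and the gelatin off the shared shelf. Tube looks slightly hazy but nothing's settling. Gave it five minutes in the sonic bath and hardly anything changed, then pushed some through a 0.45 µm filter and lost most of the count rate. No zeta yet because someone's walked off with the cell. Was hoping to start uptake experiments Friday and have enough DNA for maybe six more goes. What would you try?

My bet is charge: 40:1 may be close to neutrality, where the complexes clump. Shelf gelatin may also be type B, which is negative at neutral pH. Check the bottle, then dissolve fresh type A at 50 °C in purified water and filter it warm.

Next I'd suspect hot or concentrated mixing, as either gives large, uneven particles. Dilute the DNA to 40 µg/mL in water, let both solutions settle at 37 °C and combine while vortexing.

Run your old gelatin alone on the DLS first, since micron material there suggests poor dissolution. Then try 20:1, 30:1, 70:1 and 80:1 to look either side of neutrality, at 100 µL each to save DNA, checking binding on agarose. If binding is weak, repeat in 10 mM acetate, pH 4.5 to 5. If nothing gives a PDI below about 0.3 by Thursday, add protamine at 2:1 to DNA by weight, or postpone.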